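A layer of 40% iodixanol is dense enough to hold up nearly all stallion sperm in a centrifuge. Intact cells gather on it, but so do dead ones and those with broken DNA. Collecting this apparently selected band barely reduces DNA damage.

A blot can be equally undiscriminating. In infected macrophage-like cells, gasdermin D can yield two fragments of almost equal size, only one matching its pore-forming form. A box drawn around both overstates activation. Arriving at the same place does not make things identical, as users should remember with proposals like this one.

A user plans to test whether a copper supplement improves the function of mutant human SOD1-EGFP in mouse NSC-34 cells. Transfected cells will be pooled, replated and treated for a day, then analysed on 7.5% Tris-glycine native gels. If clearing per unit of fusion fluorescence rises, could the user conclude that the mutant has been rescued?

The cleared zone corresponds to the sperm band or the blot box, and it also has two contributors. The cells' own SOD1 uses copper and clears the stain, but does not fluoresce. A rise could come from either enzyme, so a supplement that helped only the mouse protein could be reported as rescuing the mutant.

On these gels, SOD1-EGFP lies too near mouse SOD1 for reliable densitometry, so a tighter box will not do. We ask users to submit SOD1-tdTomato for zymography, although EGFP is welcome for imaging and denaturing immunoblots. Supply untransfected and G85R fusion controls, with and without supplement, and wild type treated with 0.5 µM CuATSM as a positive control. Claim rescue only if the separated fusion gains activity while both negative controls show no clearing at its position.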